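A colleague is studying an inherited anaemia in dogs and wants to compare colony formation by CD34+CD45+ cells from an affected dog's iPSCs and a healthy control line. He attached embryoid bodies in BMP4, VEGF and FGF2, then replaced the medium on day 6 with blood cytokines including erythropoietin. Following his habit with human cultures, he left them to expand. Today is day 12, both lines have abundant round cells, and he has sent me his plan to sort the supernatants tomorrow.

He has probably missed the cells he wants. In this canine system, double-positive progenitors are most evident on days 6–7, just as the cytokines are added, and can disappear by day 9. Round cells continue to pile up but become overwhelmingly erythroid. Two empty gates tomorrow would say nothing about the disease. He can stain an aliquot today to check, but should prepare to restart as follows.

1. Aggregate on day −1 and count plating as day 0. Reserve the sorter for day 7, with day 6 as the alternative.
2. Pilot both lines with CD34/CD45 staining on each of days 5–9, testing floating and adherent cells separately. Calculate yield as viable cells per well multiplied by the double-positive fraction. The expected timing comes from one protocol and apparently one line, so each of his lines needs its own check.
3. If only one sorting session is available, stagger the platings so that cultures reach days 6, 7 and 8 together. The best harvest should fall about a day after round cells first appear.
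4. Keep the floating cells at the day 6 medium change. At harvest, combine floating cells with the gently dissociated adherent layer unless the pilot argues against it. Both measures are untested precautions against losing emerging cells.
5. Sort live, single cells positive for both markers. CD34 alone would admit endothelial-like cells, and CD45 alone would admit more differentiated blood cells.
6. Make up any shortfall with more wells, since extra days risk losing the population.
7. Plate equal numbers in methylcellulose and score after 14 days. From the control, expect mainly small, primitive-type erythroid colonies, with some macrophage and mixed colonies.

He should compare the lines at matching stages and report the cells as primitive-like progenitors, because these markers do not establish definitive stem cell identity. If he later removes erythropoietin, uses stromal co-culture or adopts a definitive protocol, he must map the window again.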